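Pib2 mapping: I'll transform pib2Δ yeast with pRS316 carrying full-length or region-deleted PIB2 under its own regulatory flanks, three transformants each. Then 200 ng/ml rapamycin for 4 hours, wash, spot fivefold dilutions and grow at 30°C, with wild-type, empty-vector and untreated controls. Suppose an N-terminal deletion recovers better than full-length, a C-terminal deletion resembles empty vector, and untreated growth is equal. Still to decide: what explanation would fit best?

Plasmid complementation works best for yeast genes whose function tolerates modest variation in dosage. It assumes near-native expression, stable inheritance and a phenotype that reflects the introduced allele. These conditions are reasonably well met here. pRS316 is a low-copy centromeric vector, PIB2 retains its own regulatory flanks, and no chromosomal copy competes with the variants.

Copy number can still vary between cells, and a TORC1 regulator could be sensitive to that. However, the full-length reference shares the same backbone and flanks. Plasmid effects would have to favour one construct and nearly eliminate another consistently across three transformants, which is unlikely. Comparison of the full-length strain with wild type also reveals any substantial distortion.

The method further assumes that deleted proteins accumulate. An unstable C-terminal variant would resemble empty vector, and equal untreated growth cannot exclude this because Pib2 is dispensable under those conditions. Pib2 is largely disordered, however, so wholesale misfolding is less likely than for a compact enzyme. A blot would confirm that the variant is present, while simple loss of protein would not readily explain the improved recovery of the N-terminal deletion.

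The best explanation is that Pib2 has opposing regulatory regions. Its N-terminal region restrains TORC1 reactivation after rapamycin, whereas its C-terminal region is required to promote it. Equal untreated growth places the difference in recovery rather than general fitness. Following Sch9 or Rps6 phosphorylation after washout would directly test the inferred effect on TORC1.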